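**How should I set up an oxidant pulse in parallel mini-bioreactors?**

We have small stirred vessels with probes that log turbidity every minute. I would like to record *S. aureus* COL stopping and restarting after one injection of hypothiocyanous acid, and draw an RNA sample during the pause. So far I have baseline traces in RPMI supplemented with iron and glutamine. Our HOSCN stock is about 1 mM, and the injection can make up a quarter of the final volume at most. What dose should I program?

**Accepted answer:** Aim for about 175 µM, but fill the vessels with LB. Your ceiling is 1 mM × 0.25 = 250 µM, and at that concentration COL in supplemented RPMI will probably give you no pause to record.

People tend to avoid broth for fear that it will soak up the oxidant. With HOSCN, however, the LB culture is the more sensitive one. Something like 135–250 µM buys a stop of 60–120 minutes, followed by growth at the normal rate. Whether RPMI consumes HOSCN or makes the cells more tolerant is an open question.

I would organize the run this way.

1. Prepare the oxidant with lactoperoxidase just before use, and filter the enzyme away. Determine its strength from 2-nitro-5-thiobenzoate bleaching, using concentration (M) = ΔA412 × dilution factor / (2 × 14,150) for a 1 cm light path.
2. Calibrate the probes against a bench photometer and always inject at an OD540 of 0.5. More cells will clear the pulse faster.
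3. Divide an LB culture among vessels receiving 0, 95, 135, 175 and 250 µM. Do this with three independent cultures.
4. Bring every injection to the same volume with buffer. Such a large addition lowers turbidity by itself.
5. Log for around four hours, and choose a dose whose plateau extends beyond your RNA draw, for example at 30 minutes.
6. Compare viable counts at the draw with pretreatment counts, correcting for the added volume. A probe cannot distinguish full recovery from the outgrowth of survivors.
7. Verify that *merA*, which encodes the HOSCN reductase, is induced. A Northern blot should show about 30-fold.

The support for this ranking is narrow, covering COL at up to 250 µM, and it should not be carried over to hypochlorous acid. To check it in your vessels, pulse both media with the maximum dose from one preparation. A plateau only in LB implicates the medium, and none in either means the stock needs checking.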